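Swapping lysine 78 for isoleucine earns the enzyme LKB1 the label "kinase-dead". This mutant fails to slow tumour growth, yet restores much of normal gene expression, probably because a little remaining activity suffices. The wider point for our users is that a mutant can be negative in one assay and nearly normal in another.

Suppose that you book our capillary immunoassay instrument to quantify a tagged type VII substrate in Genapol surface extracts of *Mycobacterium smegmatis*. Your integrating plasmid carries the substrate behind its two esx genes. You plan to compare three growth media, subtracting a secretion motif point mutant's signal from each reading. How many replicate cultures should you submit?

That depends on what you are subtracting. Like the LKB1 variant, your blank carries one small change, which may stop one outcome and spare another. Release into the medium corresponds to growth control, and extractability to gene expression. If extractability survives, every corrected value will sit near zero, and no number of replicates will recover the signal.

The match is imperfect, because there is no evidence that a harsher point mutation would cure this problem, as one does for LKB1. Changing both conserved motif residues is unproven.

Limited evidence from *M. marinum* shows that a motif mutant can lose its supernatant band and keep its full Genapol band, by an unresolved mechanism. Removing the esx pair can eliminate both. Your species may differ, so book a pilot first with wild type, motif mutant and a construct lacking both esx genes. Submit cells, supernatant, extract and extracted pellet from each. Choose a blank that makes the substrate but yields none in extract or supernatant, and set replicate numbers from the variation measured against it.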